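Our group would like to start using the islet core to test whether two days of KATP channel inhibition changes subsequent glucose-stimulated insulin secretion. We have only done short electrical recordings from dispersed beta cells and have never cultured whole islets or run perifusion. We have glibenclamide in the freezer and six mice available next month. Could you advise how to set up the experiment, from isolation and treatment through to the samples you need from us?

I would culture each mouse's islets separately, split them between glibenclamide and vehicle for 48 hours, and perifuse them in parallel. Use one mouse for a pilot and five for paired comparisons.

Book the isolations with us, since collagenase inflation through the bile duct takes practice. Expect roughly 150 to 250 islets per mouse. Recover them overnight at 37°C and 5% CO2 in RPMI 1640 with 11 mM glucose, 10% FBS and antibiotics. Handpick 60 to 70 size-matched islets per condition into untreated dishes, discarding any with dark centers.

Start with 1 µM glibenclamide, match DMSO at 0.1% or less, and refresh daily. Albumin binds most of the drug, so the nanomolar doses that work in recordings may fall short. Keep to one serum lot, and compare 0, 1 and 10 µM in the pilot. Choose the lowest dose that fully stimulates secretion over an hour in serum-containing medium at low glucose. If two days of treatment changes nothing, check that day-old drug medium still blocks whole-cell KATP current, against matching vehicle medium, before calling the result negative.

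Glibenclamide washes out very slowly, so high basal secretion afterward may reflect continuing block. If your question is lasting adaptation, add a group given 24 to 48 hours of recovery, or confirm with tolbutamide, which washes out readily. Your patch rig could show whether KATP current has returned.

For perifusion, plan on 50 islets per chamber in Krebs buffer with 0.1% BSA. After an hour's equilibration at 2.8 mM glucose, collect every one to two minutes through 10 minutes at 2.8 mM, 30 at 16.7 mM, 15 at 2.8 mM and 10 with 30 mM KCl. If yields are low, use static incubations with triplicates of five to ten islets.

Bring us live islets in their treatment medium, labeled by mouse and condition, plus frozen medium from each change. Afterward, the islets should be extracted for insulin and DNA. Report secretion both per DNA and as a fraction of insulin content, because depleted stores can look like impaired glucose sensing.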